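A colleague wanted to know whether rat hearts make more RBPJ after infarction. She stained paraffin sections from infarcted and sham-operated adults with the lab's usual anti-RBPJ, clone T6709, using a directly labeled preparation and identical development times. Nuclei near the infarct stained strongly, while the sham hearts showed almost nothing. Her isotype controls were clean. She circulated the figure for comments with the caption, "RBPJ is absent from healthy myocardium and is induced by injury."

The staining was careful, but this antibody cannot support either claim in the caption. In mouse heart, T6709 follows Notch activation. It is nearly silent at rest and strong after injury, whereas total RBPJ is readily seen at rest and changes little. Her images could therefore show activation of protein that was there all along. Clean isotype controls do not address that possibility, and developing the shams longer would not settle it.

She should stain adjacent sections from both groups with a total-RBPJ antibody, such as rabbit D10A4 from Cell Signaling. A sensible start is pH 9 heat retrieval, a 5% BSA block and primary at 1:300 overnight at 4°C, followed by an hour of anti-rabbit secondary at room temperature.

If sham and infarcted hearts then stain similarly, the caption should say that RBPJ is present in both and that the T6709 pattern is consistent with Notch activation. Laboratories have not all found the same behavior, and rats may differ from mice, so she should see the paired sections before rewriting it.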